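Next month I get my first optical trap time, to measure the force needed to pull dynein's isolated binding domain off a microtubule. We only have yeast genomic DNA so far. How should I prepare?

Start by getting a construct in the tight-binding register. The binding domain alone tends to bind weakly, because its affinity is set by the register of the stalk's coiled coil. The usual solution is a fusion to seryl-tRNA synthetase (SRS). With only a month, I'd request or synthesize the standard mouse 85:82 tight and 89:82 weak fusions this week, with a biotin tag or GFP on the SRS for bead attachment.

If it must be yeast, DYN1 has no introns, so you can amplify the stalk and binding domain from your DNA, though you still need the SRS carrier. Use Dyn1 3019–3309 for 85:82 and 3015–3309 for the weak 89:82 control. Sequence the junctions, since those four residues switch the register. For full strong binding, lock 3019–3309 with a K3077C/A3250C disulfide, confirm that it has formed and keep reducing agents out of subsequent buffers, including the trap's oxygen scavenger mix. Keep mouse as your control and fallback.

Aim to have protein by week two or three. Express in E. coli overnight at about 18 °C, purify by nickel affinity and gel filtration, and test by pelleting with 0 to 20 µM taxol-stabilized microtubules. A Kd around 1 to 2 µM is a good sign.

Rehearse the chambers on an ordinary microscope, using roughly 1 µm streptavidin or anti-GFP beads, casein blocking and firmly attached, polarity-marked microtubules. Polarity matters because dynein releases more easily toward the minus end. Dilute the protein until no more than about 30% of beads bind, so most events come from single tethers, and include beads without protein. SRS dimerizes, so for strictly one binding domain per tether, pair the fusion with plain SRS using two different purification tags.

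On the trap, start near 0.05 pN/nm, calibrate at your working height and pull in both directions. Expect forces of roughly one to a few piconewtons, with the cross-linked fusion at the upper end. Rupture force depends on loading rate, so record that and collect at least a hundred single-step ruptures per direction and rate across several beads. Ask the operator for an hour's trial beforehand to catch sticky beads or loose microtubules.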